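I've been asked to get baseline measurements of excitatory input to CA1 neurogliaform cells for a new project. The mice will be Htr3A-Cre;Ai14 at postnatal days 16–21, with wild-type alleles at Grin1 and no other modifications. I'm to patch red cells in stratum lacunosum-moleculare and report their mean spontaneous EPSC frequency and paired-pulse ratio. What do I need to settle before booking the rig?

The main thing is to confirm that each red cell is a neurogliaform cell, because Htr3A-Cre labels other interneurons too. I'll use position and firing pattern, and fill cells with biocytin to check their morphology.

Does the driver create any other difficulty? It does when combined with Grin1 flox/flox. In those mice, about half the labeled neurogliaform cells keep NMDA/AMPA ratios above 1, so red fluorescence cannot be read as a knockout. I would then have to measure each cell's ratio and analyze the escapers separately.

My animals have wild-type Grin1, though. Cre only has to turn on the reporter, and there is no receptor deletion for a cell to escape. Splitting cells by ratio would just carve up normal variation, and I have no reason to double the recordings or add reporter-negative controls.

I'll record spontaneous events and paired pulses at −70 mV with inhibition blocked, apply our usual access resistance criteria, and sample several animals. Then I'll pool the identified neurogliaform cells and report the means, accounting for which mouse each came from.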